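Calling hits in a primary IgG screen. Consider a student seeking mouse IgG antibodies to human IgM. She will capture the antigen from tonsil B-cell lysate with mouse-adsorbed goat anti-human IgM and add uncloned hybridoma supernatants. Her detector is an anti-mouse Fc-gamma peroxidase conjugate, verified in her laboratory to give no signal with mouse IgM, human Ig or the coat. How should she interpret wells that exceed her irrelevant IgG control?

She can treat them as ordinary candidate binders. When this sandwich is developed with a broad anti-mouse Ig reagent, IgM-secreting clones score positive indiscriminately, despite adsorption. Such screens need an irrelevant IgM control and, if it is positive, a parallel protein G assay with F(ab')2 capture.

Her conjugate, however, is already verified to ignore mouse IgM. Any IgM retained in a well remains invisible, however it got there, so a second detector is unnecessary. She should screen as planned, confirm that the hits depend on lysate, and advance them to specificity testing.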